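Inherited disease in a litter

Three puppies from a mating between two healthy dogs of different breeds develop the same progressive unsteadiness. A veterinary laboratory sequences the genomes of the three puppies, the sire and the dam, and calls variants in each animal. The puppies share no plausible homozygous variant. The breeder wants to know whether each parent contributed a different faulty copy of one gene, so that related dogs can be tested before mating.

Begin with the puppies. Collect every gene, familiar or otherwise, in which all three have the same two or more rare heterozygous coding or splice-region variants. Only then consult the sire and dam, giving priority to pairs inherited from opposite sides. Demanding that pattern at the outset throws away the answer whenever a carrier is miscalled as reference, an error that repetitive sequence encourages. Littermates are very unlikely to acquire an identical mutation independently. When their variant appears in neither parent's calls, therefore, look for it in both adults' aligned reads before ruling the gene out.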